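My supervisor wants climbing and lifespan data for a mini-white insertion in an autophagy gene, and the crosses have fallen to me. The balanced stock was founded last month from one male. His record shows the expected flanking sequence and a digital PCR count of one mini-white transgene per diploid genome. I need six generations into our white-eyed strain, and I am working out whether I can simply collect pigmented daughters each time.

What would make colour a bad guide? It would take another marked insertion on the starting chromosome. Crossing through females could then separate the two, and picking the darkest eyes might lose a paler intended allele, even with homozygous lethality preserved. That is when I would raise each shade separately and genotype them all before choosing.

This founder had one copy, however, and the flanking sequence places it in our gene. A copy count would also have picked up a tightly linked or similarly coloured extra element. With only one to inherit, pigmented descendants carry the allele I want, and separate lines would gain me nothing.

I will do the ordinary backcross. Each generation I will pool pigmented virgins and mate them to males of the recipient strain, selecting against the balancer at the first round. After the sixth, I will collect carriers and their white-eyed siblings from the same bottles, match them for age and sex, measure the transcript, and begin the climbing and survival assays.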